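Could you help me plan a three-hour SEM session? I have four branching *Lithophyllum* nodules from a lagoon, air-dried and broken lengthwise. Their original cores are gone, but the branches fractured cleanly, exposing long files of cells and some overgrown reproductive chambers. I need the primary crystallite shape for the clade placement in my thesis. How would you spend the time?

Spend it on those chambers. Find prostrate cells growing over a buried conceptacle roof, near the pore canal. This secondary hypothallus should show regular plates, whereas your long cell files are perithallus, where crystallites often look misleadingly granular. The epithallus usually does too.

Image the outermost wall face-on between adjacent hypothallial filaments, seeking rhomboids about 0.3–0.4 µm wide. Confirm them in several cells and state the tissue in your thesis. Support for this advice is limited and labs have had mixed success, so include a sequenced specimen as a check.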